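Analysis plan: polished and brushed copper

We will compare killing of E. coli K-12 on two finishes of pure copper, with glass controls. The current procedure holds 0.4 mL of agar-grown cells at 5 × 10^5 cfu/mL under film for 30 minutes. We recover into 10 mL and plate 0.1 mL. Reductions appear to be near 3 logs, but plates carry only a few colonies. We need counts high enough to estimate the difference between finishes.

Pre-culture and contact time will be fixed first, because they influence killing far more than density does. All cells will come from agar and be suspended in 1/500 nutrient broth. We will not obtain extra cells from liquid culture, which yields less susceptible bacteria.

The outcome will be R = log10(glass count / copper count), with both surfaces incubated equally long. A coupon without survivors will contribute a lower bound on R.

We will improve counts by increasing density. A budget of released copper against cellular binding capacity would warn against this, but it can underestimate killing by two logs or more. Our working assumption is that R is roughly constant from 10^5 to 10^9 cfu/mL. From survivors = density × volume × 10^(−R), an inoculum of 5 × 10^7 cfu/mL should leave 20,000 per coupon, or 200 per plate.

That assumption has narrow support, and findings elsewhere are mixed. We will therefore test 5 × 10^6, 5 × 10^7 and 5 × 10^8 cfu/mL together on each finish, using at least three independent cultures. We will regress R on log10 density and accept the assumption if the slope's 95% confidence interval lies within our tolerance of ±0.25. Otherwise, conclusions will be specific to the density used. Historical runs will be excluded, since mean R can move by about a log between experiments.

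Should a different R be needed, we will select a new exposure from a time course with our own cells and fresh, identically handled coupons.

Recovery will use full-strength nutrient broth. To confirm that killing stops, we will compare survival of a small inoculum in saline, fresh broth and broth pre-incubated with copper, requiring similar counts in all three.

The report will identify the raised inoculum as a modification of ISO 22196 and make no claims about other organisms, dry exposure, copper salts or coatings.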